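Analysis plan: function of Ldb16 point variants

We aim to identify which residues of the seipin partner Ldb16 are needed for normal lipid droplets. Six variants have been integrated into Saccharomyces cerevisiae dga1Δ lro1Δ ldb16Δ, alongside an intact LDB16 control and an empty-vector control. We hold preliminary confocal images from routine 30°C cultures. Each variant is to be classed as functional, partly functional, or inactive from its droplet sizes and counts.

Grow every strain at 37°C for 24 hours before scoring it. This background stores only steryl esters, and at 30°C it forms so few droplets, all small, that losing the seipin complex changes little. An inactive variant could therefore pass as functional. Warmer growth increases ester content and droplet number and pulls the two controls apart. The preliminary images will not be used for classification.

**Cultures.** Dilute three independent overnight precultures per strain to OD600 0.1 in inositol-free synthetic medium with 2% glucose. Shake at 200 rpm, keeping a matched set at 30°C. Verify stationary phase and viability at harvest.

**Images.** Label with BODIPY 493/503 at 1 µg/mL and acquire confocal stacks through entire cells, at super-resolution if available. Apply maximum projection, thresholding, and watershed separation. Retain objects of circularity 0.8–1.0, review the remainder for clusters, and record each fitted ellipse's major axis.

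**Comparison.** Size about 1,500 droplets per strain and tally droplets in at least 100 cells, empty cells included. Bin diameters at 0.05 µm and rank Gaussian and log-normal fits by Akaike's information criterion. Means will not decide the class, since tiny and supersized droplets offset each other.

**Decision rule.** Classification proceeds only if the intact control gains droplets at 37°C and the empty-vector strain is clearly abnormal. Variants with the intact control's roughly Gaussian profile and counts are functional, those resembling the empty vector are inactive, and reproducible intermediates are partly functional.

**Confirmation.** Heat can destabilize a variant, and it also alters phospholipids, acyl saturation, and diacylglycerol. Retest key variants at 30°C in cells lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Grow them in raffinose, add 2% galactose, and image over the first hours and at 24 hours. Most control cells should have droplets within an hour, while loss of function should bring a lag and then abnormal droplets.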